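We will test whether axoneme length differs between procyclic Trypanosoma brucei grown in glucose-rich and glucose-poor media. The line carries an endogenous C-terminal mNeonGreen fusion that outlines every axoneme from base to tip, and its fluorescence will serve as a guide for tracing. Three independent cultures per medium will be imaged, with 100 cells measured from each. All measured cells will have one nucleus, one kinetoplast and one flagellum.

The existing line is suitable for this analysis. Tag position becomes a concern when the relative brightness of old and new flagella is used to infer when a protein is added. In procyclic cells, two ponticulus proteins favour the old flagellum with N-terminal mNeonGreen, and a C-terminal tag disrupts that pattern. A timing claim would therefore call for fusions at both ends. Here the fluorescence only shows where to draw a line, and a fully labelled axoneme gives the same trace however early or late the marker arrived.

1. Harvest all cultures at a similar density in logarithmic growth, and prepare the slides identically.

2. Add a DNA stain and record phase-contrast, DNA and mNeonGreen images with a calibrated pixel size. Choose fields in phase contrast along a fixed path across the slide.

3. Code the files so that the person tracing them cannot tell which medium was used.

4. Select cells with one nucleus, one kinetoplast and one flagellum. Exclude any whose flagellum leaves the field, passes out of focus or cannot be separated from a neighbour, and record the exclusions for each culture.

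5. Draw a segmented line along the middle of the fluorescent signal from base to tip. Multiply its length in pixels by the pixel size in micrometres.

6. Average the 100 lengths within each culture. Treat cultures as the replicates, giving three values per medium.

7. Plot the individual lengths with the culture means, and calculate the difference between media with a 95% confidence interval by Welch's method.

Using one line throughout also keeps the marker identical between conditions. We will proceed with the C-terminal fusion alone and report the difference in axoneme length.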